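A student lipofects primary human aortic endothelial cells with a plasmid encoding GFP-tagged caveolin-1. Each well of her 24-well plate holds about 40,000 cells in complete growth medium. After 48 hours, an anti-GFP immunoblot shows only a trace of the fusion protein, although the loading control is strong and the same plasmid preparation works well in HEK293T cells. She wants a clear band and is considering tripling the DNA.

**Why might more DNA disappoint her?** Cytosolic DNA triggers innate sensing through TBK1/IKKε, which probably suppresses expression even after successful delivery.

**What should she do instead?** She should use 100 ng per well (2.5 µg per million cells) and add the TBK1/IKKε inhibitor MRT67307 at 5 µM just before the complexes. She can expect roughly four- to fivefold more protein in complete medium, which an inhibitor-free well will let her check.

**How is treatment timed?** She rinses off the complexes at 4 hours and replenishes the inhibitor, because brief treatment fails. She washes it out at 24 hours and harvests at 48.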